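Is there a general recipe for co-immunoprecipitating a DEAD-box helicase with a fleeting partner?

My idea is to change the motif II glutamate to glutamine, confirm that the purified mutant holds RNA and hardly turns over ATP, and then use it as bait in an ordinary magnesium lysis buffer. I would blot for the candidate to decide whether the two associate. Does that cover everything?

A mutant can pass both of your checks and still be the worse bait. DDX43 E→Q hardly hydrolyzes ATP and grips RNA in its presence, yet in pull-downs without added ATP it recovers less Ago3 than wild type. The equivalent Vasa mutant does trap Siwi, so success with one helicase doesn't validate another.

Unless the mutation is already proven for your pair, use wild type and split one harvest three ways:

1. Use 1 mM EDTA with no magnesium or ATP as your starting condition.
2. Use 5 mM magnesium acetate for comparison.
3. Use magnesium plus ATP or AMP-PNP.

The first improves recovery of both complexes above in a silkworm cell line, and may do so elsewhere. The third matters because nucleotide works in both directions. URH49 needs it to recover ALYREF, but loses several other partners to ATP.

Bind each for one hour at 4°C beside an IgG control, and wash three times in the matching buffer. Blank lanes won't exclude an interaction. Subtract background, divide partner signal by recovered bait, and continue with the buffer that scores highest.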